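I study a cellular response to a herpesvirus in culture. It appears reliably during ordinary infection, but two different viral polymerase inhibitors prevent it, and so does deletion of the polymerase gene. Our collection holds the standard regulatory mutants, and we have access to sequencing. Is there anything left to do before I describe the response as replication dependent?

Yes. All three treatments reduce viral RNA along with templates, so they may agree simply because expression fell. Test a nonreplicating mutant that keeps transcribing strongly, such as ICP4-deficient HSV-1. If it induces the response in two assays without genome amplification by qPCR, replication is dispensable.

Also sequence all conditions, adding spike-ins to equal total RNA before ribosomal depletion and verifying stable rRNA. Compare viral reads per million spike-in reads. Failure to induce argues cleanly for dependence only where viral RNA matches that of inducing infections.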